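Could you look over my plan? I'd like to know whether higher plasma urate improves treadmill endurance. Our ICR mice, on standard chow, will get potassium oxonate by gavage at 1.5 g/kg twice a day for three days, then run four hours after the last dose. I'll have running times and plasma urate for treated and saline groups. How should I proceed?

You risk comparing groups with the same urate, since that schedule produces no detectable elevation in ICR mice at that hour. Equal running times would then tell you nothing about urate. Not every lab gets the same result, so first check oxonate against saline in a few rested animals. One alternative is adding 1.5 g/kg inosine to each gavage, which gives approximately 120 µM, just reaching human normal. Unless your pilot shows enough of a rise already, use that combination, with saline and both single-compound controls.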